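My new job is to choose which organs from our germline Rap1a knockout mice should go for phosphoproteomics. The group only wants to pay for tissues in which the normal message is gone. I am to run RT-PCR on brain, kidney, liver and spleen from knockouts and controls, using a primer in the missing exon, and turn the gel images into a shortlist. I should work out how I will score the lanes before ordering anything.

A mouse Rap1a band is built from RNA made at up to three loci. One is the parent gene. The others are two transcribed retrocopies, formed when spliced mRNA was inserted back into the genome as DNA. All three carry the primer sites and amplify as one band, and the knockout removes only the parent's contribution. I should therefore expect bands in multiple knockout tissues. A shortlist of empty lanes would exclude good organs merely for expressing the copies.

Moving a primer onto an exon junction will not help me, since the copies have the junctions too. DNase and no-RT controls stay in my protocol, but they only cover DNA. What I need to score is parental sequence.

Before ordering, I will query mouse assemblies with the spliced mRNA, align the hits that lack the parent's introns, and record where they differ from it. I will choose the 1186 bp amplicon that spans the coding sequence and much of the 3' untranslated region, checking that one primer sits in the exon our allele lacks.

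For each organ, I will amplify both genotypes and split each product, giving half to NlaIV and leaving half untreated. These go in neighboring lanes. Only the parent is cleaved, into pieces of 973 and 213 bp. Every gel also needs a digest of pure parental product, and I will redo any batch in which that fails to cut fully.

I will not rank organs by the uncut band, which holds both copies and, wherever parent is present, may hold resistant heteroduplexes as well.

Where a knockout lane shows fragments or is hard to read, I will sequence its product beside the control's, cloning mixed products. Parental bases would put that sample on hold while I check for contamination, a wrong genotype or incomplete deletion. Every organ with the two fragments in controls and neither in knockouts goes on the shortlist.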